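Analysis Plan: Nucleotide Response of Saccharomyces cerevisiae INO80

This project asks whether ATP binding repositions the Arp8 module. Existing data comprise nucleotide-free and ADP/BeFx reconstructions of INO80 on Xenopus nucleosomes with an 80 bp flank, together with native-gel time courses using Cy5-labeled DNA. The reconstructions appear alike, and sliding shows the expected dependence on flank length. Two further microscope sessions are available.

The primary analysis will use new nucleosomes containing yeast H2A, H2B and H3, with Xenopus H4 as an established substitute. Enlarging the existing datasets would be a poor test, because all-frog octamers slow INO80 by a factor of several dozen and mask its nucleotide response without disturbing flank sensing. The present finding of no change will be reported for that substrate only.

Before imaging, both substrates will be assayed on identical DNA at 10°C with 40 nM INO80, 10 nM nucleosomes and 1 mM ATP. We will estimate the rate constant k from y = p + (y0 − p)exp(−kt), with y0 and p denoting the initial and final remodeled fractions.

Both sessions will use the new substrate, one with ADP/BeFx and one without. Particles will be classified jointly and then assigned back to their conditions. Outcomes will be nucleotide occupancy, lobe closure, DNA unwrapping and Arp8 module density. Absent module density will not justify excluding a particle. Mobility will be described as inferred, and its relationship to sliding speed as correlative.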